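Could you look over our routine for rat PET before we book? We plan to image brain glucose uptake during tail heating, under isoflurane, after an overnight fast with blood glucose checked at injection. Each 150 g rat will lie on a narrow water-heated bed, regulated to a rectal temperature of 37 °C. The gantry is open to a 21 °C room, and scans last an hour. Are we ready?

Variable blood glucose is the usual objection, and your fast and check deal with it.

I would look instead at the mismatch between the area being cooled and the area being warmed. Pushing a given flow of heat through less area takes a larger temperature difference, and a thermometer deep inside the object doesn't reveal that difference.

Your rat sheds heat to the room from its back and flanks and regains it through a narrow strip of abdomen. If that strip passes 40–42 °C, control scans may include nociceptive activity, and you could underestimate what tail heating adds.

In anesthetized mice, floor heating alone can bring the contact to 44–47 °C with the back near 35 °C and the core normal. Rats have less surface for their mass, so treat this as a suspicion, and settle it with one pilot before booking. Once rectal temperature is steady in the gantry, read calibrated thin probes between skin and bed, directly over the pipes and at mid-trunk. If both stay below about 39 °C, go ahead. Otherwise, add an enclosure with air near core temperature, turn the bed down, and measure again.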